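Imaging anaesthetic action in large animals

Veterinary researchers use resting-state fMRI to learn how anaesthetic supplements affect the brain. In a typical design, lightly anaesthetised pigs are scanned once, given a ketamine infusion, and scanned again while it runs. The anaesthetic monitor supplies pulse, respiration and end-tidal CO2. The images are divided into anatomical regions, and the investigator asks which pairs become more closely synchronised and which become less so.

BOLD images contain spatially structured artefacts that external recordings describe only in part. When a drug alters circulation or movement, these can grow, survive ordinary regression and appear as added connectivity. Spatial independent component analysis (ICA) finds them in the images themselves. It misses global noise, so the recordings are still needed.

The stakes include the sign of the conclusion. Under ketamine, changes between regions can be mostly increases after tissue or physiological regression and mostly decreases after ICA denoising. The evidence is limited and comes from humans, so the following comparison is how to find out for pigs.

First, measure the drug's effects on physiology and motion. Lighter cleaning may suffice if they are small.

Second, apply spatial ICA to every run, and label noise from maps, time courses and spectra. A classifier such as FIX needs suitable training and inspection in both drug states.

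Third, remove in one regression the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Apply the same 0.01 Hz high-pass filter to data and regressors beforehand.

Fourth, keep the motion terms and fit three alternatives: physiology alone, white matter and cerebrospinal fluid alone, and ICA alone.

Fifth, check the cost of using so many regressors. Randomise the Fourier phases of each ICA and physiological regressor until its absolute correlation with the original is under 0.1, and add these surrogates to the tissue model. If they reproduce the ICA outcome, suspect nonspecific signal loss.

Sixth, test atanh(r_drug) − atanh(r_baseline) across animals in each pipeline, with false discovery rate correction. Count increases, decreases and shared connections, and compare with network dual regression, which tends to be steadier.

Finally, report agreements as robust and the remainder as pipeline-dependent. When drug-related noise is substantial or unknown, present ICA first and the alternatives beside it. This is a judgement, since there is no ground truth and ICA can remove neural signal.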